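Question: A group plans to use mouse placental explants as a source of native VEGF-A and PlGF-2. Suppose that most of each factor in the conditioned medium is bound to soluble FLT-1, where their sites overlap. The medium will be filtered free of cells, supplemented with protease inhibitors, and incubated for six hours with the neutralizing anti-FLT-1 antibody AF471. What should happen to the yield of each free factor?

Model answer: Degradation during the incubation is a natural worry, which the protease inhibitors address.

The recovery step asks one competitor to strip two different molecules from their carrier. In any such step, the gain is roughly the amount bound multiplied by the proportion stripped, and each molecule has its own proportion. Abundance alone cannot predict yield.

Which factor lags has to be learned by experiment. AF471 removes mouse VEGF-A from immobilized FLT-1 but does not detectably remove PlGF-2. Free VEGF-A should therefore rise, while PlGF-2 may barely change, inviting the false conclusion that the medium contains little of it. The prediction is tentative because the mechanism is unknown and native complexes may behave differently.

Overlapping sites do not ensure that a neutralizing antibody releases both ligands, so the group should test each before interpreting its yield. They should preload FLT-1-coated wells with 2 ng/ml ligand for two hours, then add titrated AF471 or isotype for six hours at unchanged ligand concentration. Adding antibody first would test only prevention of binding. After washing, they should compare retained ligand. If PlGF-2 remains bound, recovering it will require another displacer, validated in the same way.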